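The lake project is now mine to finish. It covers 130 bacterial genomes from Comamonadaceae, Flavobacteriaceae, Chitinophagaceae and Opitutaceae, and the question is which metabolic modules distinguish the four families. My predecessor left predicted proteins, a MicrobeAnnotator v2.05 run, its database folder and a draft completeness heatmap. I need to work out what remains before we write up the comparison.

These calls come from scoring proteins against KOfam profiles, most of which carry a bit score cutoff. Profiles built from very few sequences carry none, and our annotator takes every hit to those, even at e-values above 1. Some dark cells in my heatmap may be noise.

That gets fixed first. I will identify the cutoff-free KOs in our database's metadata and strike them from all genomes. If I need one back, I will score its profile against its own building sequences and require my hits to reach the lowest result. Failing that, its modules are unassessed.

Existing cutoffs still apply, though they probably shortchange the less studied Opitutaceae. I will rerun the search unfiltered and revisit unassigned proteins. Hits qualify at half the cutoff or better, with E ≤ 1e-5, and a protein gains a KO only when its qualifying hits are unanimous.

Finally, I will redraw the heatmap using each protein's lowest-e-value accepted hit, compare it with the draft, and trace any short module unexpectedly complete in all four families.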